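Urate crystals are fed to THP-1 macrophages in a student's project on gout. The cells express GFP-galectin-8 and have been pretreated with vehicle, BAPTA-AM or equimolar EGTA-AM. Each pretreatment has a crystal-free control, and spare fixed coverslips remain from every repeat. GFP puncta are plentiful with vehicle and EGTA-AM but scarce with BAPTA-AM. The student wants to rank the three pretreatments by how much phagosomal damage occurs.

**1. Can the GFP counts supply the ranking?**

They cannot. Galectin-8 recruitment can require brief, local Ca²⁺ signals that fast BAPTA intercepts and slower EGTA largely misses. Scarce puncta are therefore compatible with undiminished damage. Bright vehicle controls say nothing about whether the reporter works under chelation.

**2. What should the student measure?**

She should immunostain the spare coverslips for an organelle marker and endogenous galectin-3, whose recruitment withstands chelation. After checking that the vehicle response is clear and unsaturated, she segments each channel independently. With D as all galectin-3-positive compartments per cell, she calculates ΔD = mean D(crystals) − mean D(no crystals) and compares pretreatments, paired by repeat. Galectin-8 is scored separately, since pooling would carry its bias into the ranking.

**3. What would a higher ΔD with BAPTA-AM mean?**

It would indicate greater injury or poorer repair. If few of those compartments carried GFP, failed recruitment would be likely, a check worth making because the dependence is unproven for overexpressed reporters. Galectin-3 favours extensive damage, so small lesions, or any apparent protection, call for a preloaded dextran release assay.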